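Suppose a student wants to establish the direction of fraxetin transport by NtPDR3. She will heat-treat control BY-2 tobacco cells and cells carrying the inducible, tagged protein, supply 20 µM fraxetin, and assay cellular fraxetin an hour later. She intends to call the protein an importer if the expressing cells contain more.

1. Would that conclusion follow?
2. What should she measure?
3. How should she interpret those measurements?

1. BY-2 cells glycosylate most of this fraxetin within an hour, so it would not follow. Exporting cells can contain more free compound while storing roughly a fifth as much glycoside.
2. She should sum moles of parent and conjugates in cells (C) and medium (M), check the total against the dose, and compare retention, C/(C + M).
3. Lower retention with more compound outside favours export, and reduced secretion from silenced plants would strengthen the case. Given that pattern, she should conclude that export is likely, even with raised free fraxetin.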